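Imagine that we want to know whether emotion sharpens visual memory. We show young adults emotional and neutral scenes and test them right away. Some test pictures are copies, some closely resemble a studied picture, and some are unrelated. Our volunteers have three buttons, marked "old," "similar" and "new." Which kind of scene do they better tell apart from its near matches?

Your answer depends on the button you count. Take the "new" rate for near matches and subtract the "new" rate for copies, and neutral scenes win. Take the "similar" rate for near matches and subtract the "similar" rate for unrelated pictures, and emotional scenes win. That is what happens in young adults tested immediately, and which score deserves our trust remains open.

So calculate both for every person and category, and report both. When they point opposite ways, say that scoring determines the result. Then, before announcing a winner, try making fresh volunteers choose between each original and its near match.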